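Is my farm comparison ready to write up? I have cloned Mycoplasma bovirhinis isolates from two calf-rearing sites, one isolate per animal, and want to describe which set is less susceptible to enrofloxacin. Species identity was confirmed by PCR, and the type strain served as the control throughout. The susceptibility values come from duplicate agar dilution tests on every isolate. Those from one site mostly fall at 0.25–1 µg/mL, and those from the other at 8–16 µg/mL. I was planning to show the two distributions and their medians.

Yes, present them as you planned, provided that your growth controls worked and the duplicates agree within about one dilution.

Low susceptibility does get undercounted in this species when people infer it from sequences obtained with type-strain primers. Field isolates often have a divergent second gene, parC′, and a Ser80 change there leaves the ordinary parC read looking normal. Anyone predicting from sequence needs separate reactions for gyrA, parC and parC′.

Your values came from agar dilution on every isolate. Growth on the drug reflects whatever target genes the cells carry, and your PCR served only to identify the species. An unamplified gene cannot have distorted this comparison, so you need no additional sequencing.

Tabulate the number of isolates at each twofold dilution for each site, then give the medians and ranges. State the medium, inoculum, incubation conditions and control MIC. Describe the second set as less susceptible in vitro, and avoid calling it clinically resistant, because there are no established clinical breakpoints for this organism.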